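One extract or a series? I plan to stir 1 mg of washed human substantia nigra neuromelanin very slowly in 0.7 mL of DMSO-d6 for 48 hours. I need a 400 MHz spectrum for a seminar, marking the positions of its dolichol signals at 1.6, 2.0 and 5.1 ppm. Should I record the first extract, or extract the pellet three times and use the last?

Best answer: People will tell you that it needs sonicating, but your 48 hours of stirring is sufficient.

What made me pause is that you're labelling components from a mixture recovered whole, where mere neighbours can pose as members. Nanoparticles that settle onto an oil-water interface, for example, can be measured as a film belonging to it. In neuromelanin, loosely associated compounds contribute first-extract peaks, including an aromatic one at 7.2 ppm, so new assignments need re-extraction and diffusion data.

To be misled, though, you would have to label a peak that washes out. Your three are established dolichol signals that persist through repeated extraction of pigment from this region. Four more days would give you the same positions.

Use the first extract. Centrifuge, take only clear liquid, and collect about 8,000 scans with WATERGATE, since only around 5% dissolves. Then mark your three dolichol peaks as planned.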